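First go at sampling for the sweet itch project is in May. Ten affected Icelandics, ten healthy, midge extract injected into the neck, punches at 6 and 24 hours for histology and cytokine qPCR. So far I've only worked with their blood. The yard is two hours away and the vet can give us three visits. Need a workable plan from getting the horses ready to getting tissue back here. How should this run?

Use one visit for preparation, one long day for injections and the 6 hour punches, and the next morning for the 24 hour punches.

On Friday, with approval, consent and drug washouts already settled, examine the horses and gently clip lesion-free neck skin, giving mild clipper irritation the weekend to subside. Ask the vet to clean all sites gently and identically, without shaving and scrubbing. That combination can leave microscopic ulcers and inflammation that outlast a weekend, even in skin that looks normal, and blur the difference between extract and diluent. Keep both groups rugged against midges.

On Monday, give each horse two extract and two diluent injections, 0.1 ml intradermally and 5 cm apart, plus a histamine control. Use a concentration validated for your extract, and put the two time points on opposite sides. Circle each bleb and measure wheals at 30 minutes. Stagger horses 12 to 15 minutes apart, alternating groups, which makes an 11 hour day, so confirm that the vet can stay.

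At 6 hours, and on Tuesday in the same order, take 8 mm punches from one extract and one diluent site, using the same sedation and subcutaneous lidocaine throughout. Bisect each, putting half into 10% buffered formalin and half, sliced thinly, into ten volumes of RNAlater. That means 160 prelabelled containers, so bring a helper and rehearse on abattoir skin.

Transport formalin samples at ambient temperature and process after 24 to 48 hours. Keep RNAlater samples at 4°C overnight and chilled in transit, then drain and store at minus 80°C.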